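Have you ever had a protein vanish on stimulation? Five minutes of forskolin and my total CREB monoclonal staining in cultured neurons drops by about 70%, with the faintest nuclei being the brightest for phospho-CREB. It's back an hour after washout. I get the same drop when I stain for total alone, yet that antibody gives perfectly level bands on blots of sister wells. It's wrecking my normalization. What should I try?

Your total antibody is most likely being masked when CREB is activated. Level blots argue against degradation, and the drop with single staining rules out competition between antibodies. Phosphorylation-dependent partner binding or a conformational change fits best, since SDS would undo either. Direct interference by phospho-Ser133 is less likely given the blots, as is extraction during staining.

I would run these on control and forskolin coverslips:

- Try a second total antibody against a region far from Ser133, such as the C-terminus. Level staining would both support masking and solve your problem.
- Heat fixed cells in 10 mM citrate, pH 6, at 95°C for ten minutes to expose the epitope. Use well-coated spares because neurons can lift.
- Treat fixed, permeabilized cells with lambda phosphatase, confirming that phospho-CREB disappears. Recovery implicates the phosphate itself, whereas a crosslinked partner could stay put.

If the second antibody also drops, fix immediately in 4% PFA for 15 minutes before any detergent, and blot nuclear and cytoplasmic fractions to check for redistribution.

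Meanwhile, stop dividing by this total signal, since a 70% drop inflates your response more than threefold. Your existing images are still usable: measure background-subtracted phospho-CREB within DAPI-defined neuronal nuclei, normalize to vehicle controls from the same batch, and use the blots to show that total CREB is unchanged.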